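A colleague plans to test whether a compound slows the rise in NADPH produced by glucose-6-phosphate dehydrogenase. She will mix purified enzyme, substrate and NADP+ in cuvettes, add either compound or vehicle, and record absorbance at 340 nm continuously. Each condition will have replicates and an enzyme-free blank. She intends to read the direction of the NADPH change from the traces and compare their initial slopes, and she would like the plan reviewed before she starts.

A cofactor measurement made on an extract reflects both what the cells contained and whatever happened during preparation. That is why an untargeted metabolomics result for the cellular NADP pool is checked on fresh, rapidly quenched cultures with a calibrated assay, normalized to cell number. Such panels can give the wrong direction despite replicates and controls, although this rests on one case in cancer cells and its cause is unknown.

Her reaction, however, is observed in the cuvette while it runs. Nothing is harvested, extracted or divided by a cell count. NADPH absorbs at 340 nm and NADP+ essentially does not, so a blank-corrected increase shows NADPH being formed. She is also making no claim about the combined pool, which this reaction leaves constant.

She should subtract the matching blank, fit the early linear portion of each trace, and compare slopes across replicates. A shallower slope with compound means slower NADPH formation. The plan is approved as written, with no remeasurement by LC-MS.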